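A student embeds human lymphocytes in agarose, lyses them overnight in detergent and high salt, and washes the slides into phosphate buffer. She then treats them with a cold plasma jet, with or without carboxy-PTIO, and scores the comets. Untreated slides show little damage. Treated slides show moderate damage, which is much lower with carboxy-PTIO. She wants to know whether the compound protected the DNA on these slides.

**When can this comparison mislead?**

It misleads when a scavenger itself damages DNA in living cells, hiding protection. Carboxy-PTIO can do so in lymphocytes. Findings elsewhere are mixed, so check it on unexposed cells whenever you treat them alive.

**Does that apply here?**

No. Lysis came first, so no functioning cells remained for the compound to injure.

**What should she conclude?**

She can compare the groups as usual and report protection of cell-free DNA. Its size is the drop in score divided by the rise caused by plasma alone.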